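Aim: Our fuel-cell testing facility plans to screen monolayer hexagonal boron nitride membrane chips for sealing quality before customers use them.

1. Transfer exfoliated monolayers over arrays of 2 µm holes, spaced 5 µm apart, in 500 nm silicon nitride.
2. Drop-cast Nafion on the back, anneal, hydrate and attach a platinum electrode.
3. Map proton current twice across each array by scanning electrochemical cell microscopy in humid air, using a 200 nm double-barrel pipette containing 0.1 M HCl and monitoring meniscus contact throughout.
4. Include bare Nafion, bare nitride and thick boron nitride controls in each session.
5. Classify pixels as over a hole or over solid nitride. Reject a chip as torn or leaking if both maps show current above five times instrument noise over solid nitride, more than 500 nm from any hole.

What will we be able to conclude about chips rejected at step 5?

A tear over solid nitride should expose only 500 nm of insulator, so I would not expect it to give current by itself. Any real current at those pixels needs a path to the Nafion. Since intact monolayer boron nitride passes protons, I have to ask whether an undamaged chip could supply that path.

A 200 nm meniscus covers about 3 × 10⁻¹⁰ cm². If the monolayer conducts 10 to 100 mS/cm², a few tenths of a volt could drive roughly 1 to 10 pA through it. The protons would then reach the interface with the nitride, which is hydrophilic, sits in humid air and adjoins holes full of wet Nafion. Where would they have room to travel sideways? A sheet lying flat against the nitride leaves little space, so I would expect those areas to stay quiet. Transferred monolayers often wrinkle, however, and a wrinkle leaves a cavity underneath. If that cavity reaches a hole, it could fill with water and carry protons to the Nafion from well beyond the 500 nm margin.

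Such a channel would appear in both maps, and the controls would miss it. Bare nitride has no covered cavity, while thick boron nitride stops protons before they enter one.

We could therefore conclude only that a rejected chip has a reproducible conducting path, and step 5 risks discarding intact membranes. Before rejecting a flagged chip, I would overlay its current map on an atomic force microscopy image taken after coating and wide enough to include neighbouring holes. Current that follows a wrinkle back to a hole is consistent with an unbroken sheet, whereas current with no such connection should be investigated as damage or leakage.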